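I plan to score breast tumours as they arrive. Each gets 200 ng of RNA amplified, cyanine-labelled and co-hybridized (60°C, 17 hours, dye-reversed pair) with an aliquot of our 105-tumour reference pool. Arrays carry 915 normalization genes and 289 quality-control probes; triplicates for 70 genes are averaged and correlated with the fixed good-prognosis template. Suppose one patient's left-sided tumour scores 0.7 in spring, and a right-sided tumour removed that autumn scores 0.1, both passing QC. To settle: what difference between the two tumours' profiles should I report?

The first question is whether each tumour's RNA still represents its state in the patient. Once its blood supply is cut, a tumour cell becomes hypoxic, cools and begins inducing stress transcripts within minutes, until freezing or preservative stops it. With ordinary prompt handling, most transcripts change little. Moving a 70-gene correlation by 0.6 would require a coordinated shift across much of the signature, including many proliferation genes, which a short wait is unlikely to produce. Prolonged neglect would tend to degrade the RNA, and both samples passed QC.

After extraction, the molecules pass through amplification, labelling, 17 hours of hybridization, washing and a wait for scanning, months apart. Reagent lots may differ, and Cy5 on a dry slide is vulnerable to ozone, which varies seasonally. However, each tumour's RNA competes on the same spots with the same reference pool, dye reversal largely cancels dye-specific loss, and the normalization genes correct broad intensity differences. The template is fixed, so neither score depends on other samples run that season. Residual technical variation is plausibly a few hundredths, as a rough estimate, about an order of magnitude below the observed gap.

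The cells' earlier surroundings matter to interpretation. Any systemic treatment between operations, or a large difference in tumour content, should be noted from the clinical and pathology records. Neither is indicated here, and tumours in opposite breasts are usually independent primaries, so discordant profiles need no special explanation.

The report should give a real difference of about 0.6 in correlation with the good-prognosis template: 0.7 for the left tumour and 0.1 for the right. At the conventional 0.4 cutoff for this signature, the left has a good-prognosis profile and the right a poor-prognosis profile, both well clear of the boundary. This describes two distinct tumours and does not show that one progressed into the other.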